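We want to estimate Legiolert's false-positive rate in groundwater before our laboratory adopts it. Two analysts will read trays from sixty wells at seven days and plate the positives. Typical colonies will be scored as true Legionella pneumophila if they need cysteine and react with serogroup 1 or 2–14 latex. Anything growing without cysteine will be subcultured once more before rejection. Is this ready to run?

Your reference standard treats usual traits as universal ones. Any real case lacking them is then scored as an error, with no chance of appeal. HIV antibodies suffer this when 50% inhibition is required: one that levels off lower is called inactive against strains it really does inhibit.

Here, the trays would take the blame for correct detections that your confirmation missed. You would overstate their false-positive rate, and might turn down a sound method.

Some environmental L. pneumophila grow slowly and sparsely without cysteine and are latex-negative too, for reasons unknown. The growth persists on fresh cysteine-free agar, so your extra subculture won't rescue them.

Amend the scoring before you start. Hold typical colonies with that pattern as presumptive L. pneumophila, and accept them if identified by mip qPCR or duplicate MALDI-MS with at least one score above 2.00. Treat "no identification" as inconclusive. Score a sample as false only after its other positive wells and dilutions also fail species-level testing.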